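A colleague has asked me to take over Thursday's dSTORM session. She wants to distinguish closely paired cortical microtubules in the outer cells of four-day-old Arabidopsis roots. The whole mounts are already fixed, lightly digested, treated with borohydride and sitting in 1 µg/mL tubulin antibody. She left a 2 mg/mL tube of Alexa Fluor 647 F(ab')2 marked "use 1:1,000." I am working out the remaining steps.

Above all, I must dilute that secondary much further. Her label gives 2 µg/mL, and I want about 0.04. I'll make a 1:100 intermediate and dilute it another 1:500, then prepare 0.02, 0.1 and 0.4 µg/mL wells too. Each gets three hours at 37°C before washing and postfixing.

My reason is that the wall forces me to illuminate below the critical angle, exciting label well beyond the cortex. Some dyes are always on, so at her concentration the pairs could vanish into glare and superimposed spots.

I'll take 30,000 frames per sample at 20 Hz, with fiducials, and rank them by σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). My inputs are the spot's standard deviation s, pixel size a, photons per blink N, and background noise b in photons per pixel. The last term can dominate in roots, so it stays.

The lowest σ wins, provided filaments remain whole. Experience elsewhere is inconsistent, so I'll trust 0.04 only after seeing those reconstructions.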